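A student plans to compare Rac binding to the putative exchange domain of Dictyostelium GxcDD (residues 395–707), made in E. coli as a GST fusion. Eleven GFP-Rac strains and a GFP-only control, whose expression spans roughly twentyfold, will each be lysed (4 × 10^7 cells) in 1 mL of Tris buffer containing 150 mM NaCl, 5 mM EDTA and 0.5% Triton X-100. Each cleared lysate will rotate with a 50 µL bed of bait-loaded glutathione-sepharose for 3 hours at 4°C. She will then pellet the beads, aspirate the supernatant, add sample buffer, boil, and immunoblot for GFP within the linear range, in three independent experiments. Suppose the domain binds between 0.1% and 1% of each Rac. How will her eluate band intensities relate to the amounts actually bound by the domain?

Let's follow the liquid, because the beads go from lysate to sample buffer without a wash. Sepharose is mostly water, so a 50 µL bed retains roughly 40 µL of lysate within and between the beads, even after careful aspiration. That carries about 4% of each GFP-Rac into the eluate without any binding.

Beside that we put the bound amount, 0.1–1%. Carryover is roughly four to forty times larger. For equally expressed Racs, a tenfold binding difference becomes about 4.1% versus 5%, which a 10 µL difference in aspiration could erase. Meanwhile, expression varies twentyfold, and carryover scales with it. The GFP-only lane will reveal this background, but subtracting it would leave a small, noisy difference.

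So her bands will greatly overstate binding and mainly track each strain's expression, with even GFP alone giving a band. She should add three or four quick, cold 1 mL washes. Each dilutes free protein roughly twentyfold, so three bring carryover well below 0.1%. We would then normalise each eluate to its input and compare it with GST-only beads. Because weak complexes can dissociate during washing, we would keep the timing identical, or have her spin the beads briefly through a sucrose cushion.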